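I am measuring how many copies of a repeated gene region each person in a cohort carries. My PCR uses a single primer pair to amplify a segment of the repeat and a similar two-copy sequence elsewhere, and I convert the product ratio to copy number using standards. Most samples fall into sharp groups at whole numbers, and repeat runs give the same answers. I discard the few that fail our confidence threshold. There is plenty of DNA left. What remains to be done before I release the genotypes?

Your most important remaining job is to count the copies through different primer sites. Your assay sees only copies that amplify. A variant under a primer can silence one, putting that person exactly one group too low in every run. Pseudogene targets are especially vulnerable, and neither replicates nor confidence thresholds reveal the loss.

1. Measure several sites in the repeat, preferably in functional genes. Use multiplex ligation-dependent probe amplification, or about three paralog ratio tests with non-overlapping primers and different reference loci. Include your best-clustered samples. Where independent markers agree, the concern largely disappears.

2. Subtract the independent count from your original call for each person. Noise scatters both ways, whereas a subset at minus one suggests dropout. Investigate before averaging. Losing one of the two reference copies would, in principle, double the ratio instead.

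3. Amplify discordant samples with primers outside the original sites, then clone and sequence the products. With N true copies, expect the variant in about one of N target clones, so sequence many more clones at high counts. Check that variant clones fail under your assay conditions while normal clones amplify.

4. Calculate q as missed copies divided by total copies across all retyped samples. If variants are randomly distributed, the chance of undercounting is 1 − (1 − q)^N. For illustration, q = 0.02 gives about 8% at four copies and 15% at eight. The rate depends on primers and population, so measure your own.

5. Release any unconfirmed integers unchanged under "Copies detected by single-locus paralog ratio test". Add the footnote "Not independently confirmed; primer-site variants can cause undercounting, usually by one copy." A three means probably three, possibly four.

6. Compare your distribution with multi-marker results from similar populations. Examine the discarded samples too, because rejections can concentrate at high copy numbers and pull the distribution down further.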